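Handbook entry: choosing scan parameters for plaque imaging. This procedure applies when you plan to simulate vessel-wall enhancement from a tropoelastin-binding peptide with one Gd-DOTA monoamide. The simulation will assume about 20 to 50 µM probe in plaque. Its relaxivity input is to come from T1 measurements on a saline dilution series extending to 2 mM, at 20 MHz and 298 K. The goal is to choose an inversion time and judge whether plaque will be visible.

Settle the relaxivity input first. In this saline series r1 roughly doubles from 20 µM to 2 mM, probably owing to association between peptide molecules. An overall slope could therefore predict up to twice the true rate increase for dilute probe, misplacing the inversion time.

1. Measure T1 in triplicate near 0.02, 0.2 and 2 mM assayed Gd, adding 0.05 mM to bracket the plaque range.
2. Include replicate blanks and matched Gd-DOTA samples, because blank errors matter most at plaque concentrations. Drift in the control as well as the probe calls for rechecking blanks and dilutions.
3. Compute r1(c) = [1/T1(c) − 1/T1(buffer)]/c in seconds and mM, so that concentrated samples cannot inflate dilute values.
4. Model the tissue as 1/T1 = 1/T1(baseline) + r1(c) × c, which gives each concentration its own relaxivity.
5. Repeat the measurements at scanner field and body temperature, in serum and with bound target, since saline values may not transfer.

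Choose the inversion time using the values for 20 to 50 µM under those imaging conditions.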